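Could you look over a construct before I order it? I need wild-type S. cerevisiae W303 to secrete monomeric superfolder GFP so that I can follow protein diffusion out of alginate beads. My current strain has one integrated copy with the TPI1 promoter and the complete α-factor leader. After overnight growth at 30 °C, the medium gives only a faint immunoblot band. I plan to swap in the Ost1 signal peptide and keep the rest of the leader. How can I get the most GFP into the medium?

Make the swap, but remove the rest of the leader too.

The α-factor signal peptide works posttranslationally, and the pro region's main service to this GFP is getting it into the endoplasmic reticulum (ER) by that route. Ost1 works cotranslationally and needs no such help. Your proposed hybrid would leave the ER faster through Erv29, yet secrete less, because more is lost to the vacuole through Vps10. The penalty might be around threefold, although that figure is inferred and the reason for the extra susceptibility is unknown.

Here is my plan.

1. Join Ost1 directly to mature GFP, preserving the signal peptidase site. Leave out the pro region, Kex2 site and spacer.
2. Make matched single-copy integrants of this fusion and the hybrid, and include your present strain. Labs have had mixed results, so verify the ranking by immunoblotting medium and cells.
3. Check cleavage by band size or mass spectrometry. The direct fusion avoids incomplete Kex2 and Ste13 processing.
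4. Image the cells. A glowing cytosol means failed translocation, while signal inside FM 4-64-stained vacuoles means diversion. A visible ER pool alone is no reason to restore the pro region.
5. If GFP reaches the vacuole and you can alter the strain, delete domain 1 of Vps10. This largely spares hydrolase sorting, but confirm that carboxypeptidase Y stays inside.
6. If that edit raises secretion F-fold, estimate the earlier loss as 1 − 1/F, assuming unchanged synthesis. A doubling would mean you had been losing half.

Repeat the three-leader comparison, for yield and cleavage, if you raise expression greatly or change proteins, even to another fluorescent one. Choose afresh if you move to Pichia pastoris, where little of this GFP reaches the vacuole and the hybrid performs well.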